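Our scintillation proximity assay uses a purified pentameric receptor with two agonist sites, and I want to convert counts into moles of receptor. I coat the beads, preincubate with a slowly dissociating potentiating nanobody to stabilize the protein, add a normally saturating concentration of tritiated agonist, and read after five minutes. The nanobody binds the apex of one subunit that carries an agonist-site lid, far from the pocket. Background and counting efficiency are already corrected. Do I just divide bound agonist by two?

Dividing by two is standard, but it assumes both sites filled, and your mixing order puts that in doubt. A potentiator favors the closed-lid conformation. Given a head start, it may shut the pocket of the subunit it holds, even from the apex, so that tracer reaches only the other site. You could then underestimate receptor by up to about half.

Run matched wells with equal receptor, giving one set tracer first and the other nanobody first. Keep final concentrations and total tracer exposure the same, include wells without nanobody, and read repeatedly over a longer period.

Calculate the ratio of nanobody-first to tracer-first specific counts. A value near 0.5 fits exclusion from one site, especially if it creeps upward with time. A value near 1, with both matching the nanobody-free wells, supports your original calculation. If both orders are low, investigate competition or negative cooperativity.

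For quantification, halve the tracer-first plateau once it agrees with the control. Remote exclusion is inferred from very limited structural evidence, without measured entry rates, so let these wells decide whether it applies.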